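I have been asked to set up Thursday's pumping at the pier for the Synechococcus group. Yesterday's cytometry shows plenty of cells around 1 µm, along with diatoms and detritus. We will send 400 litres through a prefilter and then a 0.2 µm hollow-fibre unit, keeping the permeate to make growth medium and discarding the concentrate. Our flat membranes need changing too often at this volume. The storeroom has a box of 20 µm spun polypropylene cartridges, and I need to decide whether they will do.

Most people would take a 20 µm cartridge off the shelf and plumb it in. Is there any reason for me to do otherwise?

There would be if we were harvesting the cells. A mat of fibres catches particles far below its rating, so a cartridge like this can noticeably reduce the yield of 1 µm cells, and pleating does little to help. For a harvest, I would begin with 35 µm pleated polypropylene and compare its recovery with that of our membrane.

But Thursday's product is the permeate. Any Synechococcus that gets through the cartridge will be stopped by the hollow fibres and thrown away with the concentrate. It makes no difference to the job which of the two filters removes it, and there is no cell yield to protect.

All I need from the prefilter is to keep diatoms and debris out of the fine unit. I will fit one of the cartridges we have, flush it as usual and take a spare in case it clogs.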